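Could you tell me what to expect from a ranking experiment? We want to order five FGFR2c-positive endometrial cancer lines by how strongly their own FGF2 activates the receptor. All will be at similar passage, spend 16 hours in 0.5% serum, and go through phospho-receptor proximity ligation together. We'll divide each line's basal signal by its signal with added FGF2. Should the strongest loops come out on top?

Your ranking assumes that a shared preparation leaves all five lines equally unchanged. But cells respond to handling, and different cells can respond by different amounts. Yeast mutants lacking the sugar trehalose die during ordinary saline dilution, probably from osmotic shock, and dividing by a control corrects the count only if the control suffers the same proportional loss.

Low serum is your shared step, and your denominator may escape its effects entirely, because those wells get their ligand from you. A line with a strong but serum-dependent loop could land at the bottom.

Overnight starvation can reduce endometrial cancer cells' own FGF2 and, probably as a result, their basal FGFR2c phosphorylation, without spoiling the response to added FGF2. Laboratories working with other cells report persistent loops or even greater FGF2 release, so I can't predict your order, and each line needs checking.

Rank them after 16 hours in fresh 10% serum, with the 0.5% set as a comparison. Score the basal spots per nucleus that are removed by 30 minutes of the FGFR inhibitor infigratinib at 300 nM. Stain each line for FGF2 under both conditions, without added ligand. Because serum may also activate the receptor, confirm your leaders by FGF2 knockdown.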